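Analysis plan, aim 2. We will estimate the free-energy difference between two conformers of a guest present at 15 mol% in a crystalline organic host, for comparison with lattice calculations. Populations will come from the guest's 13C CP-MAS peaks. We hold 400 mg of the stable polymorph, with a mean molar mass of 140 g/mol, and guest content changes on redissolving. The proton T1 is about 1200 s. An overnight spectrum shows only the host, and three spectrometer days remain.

The populations require tens of thousands of scans, whereas three days currently allow about 170. We will therefore shorten T1 first by dry milling with paramagnetic copper(II) chloride. No solvent is needed, probably because spin diffusion links interior protons to the copper. T1 can fall to around a second, improving signal-to-noise roughly thirtyfold at fixed time.

After recording a powder pattern and reserving untreated material, we will ball-mill 200 mg with 3.1 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes. These settings rest on one system, so we will repeat the diffraction. New reflections, an amorphous halo or shifted peaks will mean milling a fresh portion more gently.

Saturation recovery will cover 0.01–30 s logarithmically, with a few much longer delays to reveal poorly doped material. We will then acquire with a recycle delay of 1.3 T1 and deconvolute the guest peaks.

We will calculate ΔG = −RT ln(p₂/p₁) from the populations, assuming the conformers are equilibrated. Because milling could alter populations without changing the powder pattern, ΔG remains provisional until checked against occupancies in an undoped crystal.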